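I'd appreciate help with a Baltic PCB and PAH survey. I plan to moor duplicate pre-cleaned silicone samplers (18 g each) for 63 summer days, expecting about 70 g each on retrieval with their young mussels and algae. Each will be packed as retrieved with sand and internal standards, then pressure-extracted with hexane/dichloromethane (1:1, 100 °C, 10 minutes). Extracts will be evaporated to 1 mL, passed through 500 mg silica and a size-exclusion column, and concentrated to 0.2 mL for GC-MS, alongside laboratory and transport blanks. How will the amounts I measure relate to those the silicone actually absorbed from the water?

Let's start at the detector, which counts a PCB or PAH identically whether it came from silicone or a mussel. We are extracting 18 g of rubber with about 52 g of organisms, water and trapped particles. If the silicone had absorbed nothing, we would still see pollutants, and our unfouled blanks would look clean. Silica and size exclusion remove lipid but keep the pollutants it carried.

Is that contribution large enough to matter? At roughly 0.5–1% lipid, we have 0.25–0.5 g. Lipid holds these compounds roughly tens of times more strongly than silicone, so its capacity could rival the sampler's. For heavy compounds, silicone remains far from equilibrium after 63 days, while mussels actively filter water and collect particle-bound PAHs, so fouling could dominate.

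The water could also hinder extraction with hexane/dichloromethane, but we cannot count on that cancelling the excess.

We will therefore measure silicone plus fouling, probably overestimating uptake substantially and by a different factor for each compound. We should scrape and wipe the strips at retrieval, rinse them briefly with clean water, blot them dry and confirm a weight near 18 g before packing. Any fouling of interest should be analysed separately.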